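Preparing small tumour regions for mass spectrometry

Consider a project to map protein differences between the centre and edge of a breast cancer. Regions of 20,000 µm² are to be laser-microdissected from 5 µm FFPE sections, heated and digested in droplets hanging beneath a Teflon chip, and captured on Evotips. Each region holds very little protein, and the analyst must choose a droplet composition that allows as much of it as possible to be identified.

The recommended liquid is 25 mM triethylammonium bicarbonate (TEAB) without detergent. A volume of 13 µL serves to cover the tissue, and the trypsin/Lys-C added later should be detergent-free too.

This departs from common low-input practice, in which dodecyl maltoside (DDM) is included to curb losses to surfaces. In this preparation, identifications of both proteins and peptides decline as DDM goes from zero to 0.2%, and as little as 0.02% carries a cost. Cutting 10 µm sections, switching to ammonium bicarbonate or delaying the addition until after decrosslinking does not remove it. Lowered surface tension is one possible explanation, and interference with clean-up or LC-MS is another. The effect gives no grounds for altering successful protocols in tubes, ordinary plates or upright chips.

Because outcomes are not uniform across laboratories, confirm the choice locally. Process five or more matched regions in plain TEAB alongside an equal number with 0.02% DDM, and search the two sets apart. Compare protein groups, peptides and proteins of interest. Map the tumour without DDM unless its advantage in the identifications that matter exceeds the variation between replicates.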